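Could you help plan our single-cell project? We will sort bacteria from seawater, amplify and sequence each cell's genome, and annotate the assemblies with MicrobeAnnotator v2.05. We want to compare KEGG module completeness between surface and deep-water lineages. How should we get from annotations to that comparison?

Your scores will draw on protein matches to KOfam profiles, some lacking bit score thresholds. Your annotator accepts even feeble matches to those, inflating modules in bacterial genomes. Look for these orthologs in your single-cell calls, drop them and recalculate, treating changed modules as unresolved.

Where thresholds exist, give an unannotated protein an ortholog if all its hits reaching half the threshold, with e-values at most 1e-5, name that ortholog. These additions are less certain. Compare depths afterward, checking alignments, domains and neighbors behind decisive rescues or short modules.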